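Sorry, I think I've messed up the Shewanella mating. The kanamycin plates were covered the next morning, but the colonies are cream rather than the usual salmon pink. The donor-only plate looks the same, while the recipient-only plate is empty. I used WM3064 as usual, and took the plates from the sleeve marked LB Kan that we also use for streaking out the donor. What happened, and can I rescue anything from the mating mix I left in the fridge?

Those plates almost certainly contain DAP, and the cream colonies are your donor. WM3064 can't grow without DAP, so any plates you routinely streak it on must have it, whatever the sleeve says. The plasmid makes the donor kanamycin resistant, so nothing was holding it back. The empty recipient plate shows the kanamycin works, and the mating itself may well have been fine.

The mix is worth rescuing, as Shewanella should survive a few days in the fridge.

1. Pour fresh LB plates with kanamycin at 50 µg/ml, or your usual concentration, and no DAP.

2. Pellet the mix, wash it twice in plain LB to remove leftover DAP, and resuspend in 1 ml. If it has been cold for more than a day or two, let it recover for an hour at 30°C.

3. Spread 100 µl each of neat, 1:10 and 1:100 suspensions. For a suicide or transposon plasmid, also pellet and plate the remainder, since those colonies will be rarer.

4. Streak the donor on one new plate and one from the old sleeve, and the recipient on a new plate. Donor growth only on the old plate confirms the explanation.

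5. Incubate at 30°C for one to two days. Restreak pink colonies on the same DAP-free medium and confirm by PCR. Young colonies can be pale, so give them time to colour up.

If the donor also grows without DAP, your stock is probably contaminated or the wrong strain, so go back to a verified freezer stock. If the mix yields nothing, scrape some growth from the original mating selection plates, wash it and plate dilutions without DAP, because transconjugants may be hidden in the lawn. Starting overnight cultures of both parents today means you can repeat the mating with little time lost.

It's an easy mistake with that label, so mark the sleeve LB Kan DAP before it catches someone else.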